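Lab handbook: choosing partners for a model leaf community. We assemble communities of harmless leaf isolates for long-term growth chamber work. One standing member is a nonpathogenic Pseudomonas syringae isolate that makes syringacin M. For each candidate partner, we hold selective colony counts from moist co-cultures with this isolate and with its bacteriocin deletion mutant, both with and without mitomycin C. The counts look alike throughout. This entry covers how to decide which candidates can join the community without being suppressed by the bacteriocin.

Do not approve candidates from those counts. Mitomycin C boosts transcription, but syringacin M probably remains inside the producer, so a susceptible partner can look compatible. Retest with joint growth, drying and regrowth. Steps 4 and 5 matter most.

1. Wash overnight cultures and set them to OD600 0.01. Mix each candidate 1:1 with the producer and, separately, with the mutant, which controls for ordinary competition.
2. Place 5 µL on 6 mm filter paper discs on King's B overlaid with 0.5% agar containing 1 mM CaCl₂. Calcium enhances activity.
3. Grow for 16 hours at 28°C, so that the strains are established side by side.
4. Put the discs in an empty, open dish inside a sealed container holding saturated MgCl₂ (about 33% relative humidity) for 4 hours at room temperature. This frees the protein, probably from dying cells. Leave control discs of both mixtures undried.
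5. Move the discs to fresh calcium overlay plates without rinsing, which could remove the freed protein. Keep them at 28°C until 48 hours after spotting, because suppression emerges with regrowth.
6. Count both strains selectively, including spare discs harvested just before and after drying. Expect producers to drop roughly 100-fold, and adjust the drying time if yours are far off. Confirm that producer and mutant rebound equally, so that the comparison is fair.
7. Calculate log10(candidate CFU with mutant / candidate CFU with producer). Comparing dried with undried discs alone would confuse bacteriocin killing with death from water loss.

Flag candidates that score reliably above zero after regrowth. Accept a zero only if a known sensitive strain scores positive in the same run. If that control fails, immunoblot cell-free washes of dried and undried discs for tagged bacteriocin, since transcripts cannot show release.

Support for this assay comes from one strain pair, so monitor accepted partners in the assembled community.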